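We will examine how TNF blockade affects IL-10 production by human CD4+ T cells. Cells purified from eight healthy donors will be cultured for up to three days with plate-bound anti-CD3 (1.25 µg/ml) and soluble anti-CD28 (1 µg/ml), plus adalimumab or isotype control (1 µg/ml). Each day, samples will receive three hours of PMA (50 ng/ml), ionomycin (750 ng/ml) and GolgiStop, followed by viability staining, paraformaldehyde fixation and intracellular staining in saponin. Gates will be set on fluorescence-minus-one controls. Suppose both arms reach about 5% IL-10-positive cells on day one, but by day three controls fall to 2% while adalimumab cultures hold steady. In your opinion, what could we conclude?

The first thing I would weigh is that your readout is a fraction. TNF can support T cell proliferation and survival, so controls might simply accumulate more IL-10-negative cells. To turn 5% into 2% by dilution alone, though, they would need about two and a half times the relative expansion of the adalimumab cultures, between days one and three. Division is only getting under way during that period, and both arms have strong CD3 and CD28 stimulation, so I would expect blockade to have a much smaller effect on growth. Live cell counts would let you confirm that easily.

You might also wonder whether PMA and ionomycin override the biology, or whether monensin underreports IL-10. Both arms receive the same short restimulation, which reveals the capacity that cells have acquired in culture. It may miss some producers, but there is little reason for it to create a 2.5-fold gap that appears only later. Background would likewise have to differ by about three percentage points between arms, which is unlikely with dead cells excluded.

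Finally, adalimumab binds membrane TNF as well as soluble TNF, so effects beyond neutralisation are possible. Your isotype control covers nonspecific antibody effects, and purified CD4 cultures contain few Fc receptor-bearing cells. This leaves some mechanistic detail open without threatening the comparison.

Assuming the pattern holds within donors, I think you can conclude that TNF blockade maintains the fraction of activated CD4+ T cells able to produce IL-10, which otherwise declines by day three, and that this needs no added antigen-presenting cells. It has no evident effect on the initial induction, so “maintains” is the right word. The result suggests that the cells' own TNF promotes the decline, although it does not show that the same individual cells stay positive, that more IL-10 accumulates in the medium, or that the cells are suppressive.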